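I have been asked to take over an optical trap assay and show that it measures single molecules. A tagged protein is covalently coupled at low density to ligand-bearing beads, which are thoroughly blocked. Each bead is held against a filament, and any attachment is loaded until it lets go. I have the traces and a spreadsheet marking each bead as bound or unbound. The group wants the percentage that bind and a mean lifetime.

I need a column that this spreadsheet lacks: how many times did each bead bind? Covalent chemistry doesn't guarantee that every molecule is covalently held. A bead can bind once and go silent, probably because load strips an adsorbed molecule off the blocking layer. That would pad my percentage, and its lifetime might be timing the anchor.

Protein-free or tag-only beads can't show me this. I'll make beads without ligand, then block them, incubate them with the full fusion protein, wash and assay as usual. Nobody has established how common the problem is, so I need my own measurement.

I'll call a bead active after at least two separate loaded events, and wash better or raise that cutoff if the mocks pass. One-time binders stay in the denominator and get their own tally, but contribute no lifetimes. Three minutes of contact should suffice if real beads bind twice a minute.

Then I'll dilute to about 10% active and take lifetimes from repeat binders that always release in one step. All this assumes our protein survives pulling and rebinds quickly enough to watch.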